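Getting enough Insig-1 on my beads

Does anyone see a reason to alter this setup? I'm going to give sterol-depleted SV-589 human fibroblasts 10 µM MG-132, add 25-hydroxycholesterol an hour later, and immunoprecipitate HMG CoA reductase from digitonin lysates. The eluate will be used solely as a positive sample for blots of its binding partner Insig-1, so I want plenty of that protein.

Your setup suits that purpose. The time to leave MG-132 out is when you want UBIAD1, a different reductase partner, because the drug lowers its recovery from sterol-treated SV-589 cells. A hunt for new partners would likewise call for a stimulated sample without it.

You only need Insig-1. In those same cells, your exact pretreatment protects reductase from the proteasome and brings down more Insig-1, so removing it would cost you material. Keep the 10 µM MG-132, start it an hour before sterol, and prepare your sample.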